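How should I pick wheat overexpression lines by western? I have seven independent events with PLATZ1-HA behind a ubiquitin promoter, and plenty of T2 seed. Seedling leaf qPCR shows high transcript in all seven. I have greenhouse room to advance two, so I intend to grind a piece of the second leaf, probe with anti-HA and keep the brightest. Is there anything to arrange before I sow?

Leaf clips are the standard sample, but here they could make good lines look empty. PLATZ1-HA can be undetectable in expanded leaves despite plentiful RNA, apparently because the proteasome degrades it. The loss happens in the living plant, so no extraction buffer will fix it. What matters most is harvesting where the native gene is most active.

1. Sow extra plants and genotype them, because dissection destroys the shoot and you need positive siblings for seed.
2. At about four leaves (Waddington 3), peel the leaves away and take the apex together with the unelongated nodes below it. Stems just beginning to elongate, nodes included, also work.
3. Run a pilot with these tissues beside leaves, plus the same tissues from nontransgenic wheat. Look near 32 kDa. Use transiently transfected protoplasts as a positive control, remembering that their band probably reflects high plasmid dose and does not justify sampling leaves.
4. Where you find RNA without protein, make leaf protoplasts from that stable line. Give half 50 µM MG132 and half the matching volume of DMSO, then extract at zero, two and four hours. A band that emerges only with the inhibitor suggests that the protein is being made and then degraded.
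5. Blot all seven events in the tissue that worked, at the same stage and with equal loading. Never drop one solely for an empty leaf lane.
6. Test function by complementing a mutant or comparing with an untagged construct. A C-terminal triple HA tag appears to weaken PLATZ1, so a good band does not guarantee activity.

The support for this tissue choice is qualitative and comes from few plants. It does not tell you whether very young leaves would serve, or whether the brightest line will have the strongest phenotype. Add a young leaf lane to your pilot if you would like to check the easier option.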